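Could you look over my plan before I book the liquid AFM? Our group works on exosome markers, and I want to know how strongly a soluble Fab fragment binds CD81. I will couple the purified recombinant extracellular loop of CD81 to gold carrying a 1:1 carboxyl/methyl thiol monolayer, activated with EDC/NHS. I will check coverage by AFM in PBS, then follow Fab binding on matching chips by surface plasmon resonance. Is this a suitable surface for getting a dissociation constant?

Yes, it is. That monolayer causes trouble when you size membrane-bound particles by liquid AFM. At least some exosomes and enveloped viruses measure lower and attach more sparsely on it than on poly-L-lysine/glutaraldehyde mica, and the exosomes' diameter comes out about half as large even when calculated from volume. Your CD81, however, is a purified protein fragment. You are attaching no vesicles, and a dissociation constant does not depend on a particle diameter.

Activate the monolayer with fresh EDC/NHS, add the protein in an amine-free buffer, and quench the remaining esters with ethanolamine. Keep the loading modest so that Fab delivery to the surface does not limit the binding rate. Prepare a reference channel that is activated and quenched without protein.

Run a Fab dilution series spanning the expected dissociation constant, with buffer injections and one repeated concentration. Subtract the reference and buffer signals, fit a one-to-one binding model, and inspect the residuals. Book the AFM for your coverage check and use the EDC/NHS gold as planned.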